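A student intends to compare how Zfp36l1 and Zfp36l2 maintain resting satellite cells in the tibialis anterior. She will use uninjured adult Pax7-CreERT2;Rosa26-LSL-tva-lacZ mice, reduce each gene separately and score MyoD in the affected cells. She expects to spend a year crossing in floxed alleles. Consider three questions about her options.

**1. What would a quick verdict for breeding get wrong?**

It would overlook a faster route. Though RCAS prefers cells in division, systemic delivery marks enough TVA-positive satellite cells in this muscle to measure a knockdown without injury. She needs only a scorable sample.

**2. What must she check, and how?**

Laboratories disagree on how well this works, and whether infection occurs during quiescence remains open. A phenotype might therefore mean failure to return to rest. Three days after tamoxifen, she should start three daily tail-vein injections of concentrated, titered control RCASBP(A)-mCherry in a few mice with TVA and a few without. She should maintain EdU from the first injection until several days after the last, and count labeled Pax7+ cells three weeks after dosing.

**3. What decides her approach?**

Labeling must be sufficient to score, depend on TVA and fall mainly in cells lacking EdU. If any condition fails, she should breed the knockouts. If all hold, she should compare each gene's hairpins with titer-matched scrambled virus and verify depletion.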